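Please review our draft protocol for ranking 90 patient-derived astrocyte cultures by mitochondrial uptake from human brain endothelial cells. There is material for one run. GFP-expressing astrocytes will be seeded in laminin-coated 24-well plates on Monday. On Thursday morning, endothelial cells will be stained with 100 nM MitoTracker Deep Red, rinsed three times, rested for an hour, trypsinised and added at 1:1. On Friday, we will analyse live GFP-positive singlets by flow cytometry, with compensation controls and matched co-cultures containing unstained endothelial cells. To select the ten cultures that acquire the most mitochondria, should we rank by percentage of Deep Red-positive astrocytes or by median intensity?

Either ranking assumes that Deep Red fluorescence in an astrocyte measures the endothelial mitochondria it has acquired, so the other ways of gaining that signal need considering first. Autofluorescence is covered by the unstained co-cultures, and spectral spillover by compensation. Endothelial cells stuck to astrocytes should be largely removed by singlet gating.

Dye moving without mitochondria is harder to dismiss. MitoTracker Deep Red is a membrane-permeant cation. Some reacts with protein thiols, but the remainder can leave the donor and accumulate in a neighbouring cell's own polarised mitochondria. Three rinses and an hour's rest reduce free dye without emptying that intracellular reservoir, which then sits beside an equal number of astrocytes overnight. An astrocyte stained this way is a live, GFP-positive, Deep Red-positive singlet, and unstained donors cannot reveal the problem.

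Nor would this be a constant background that preserves the ranking. Dye accumulation depends on mitochondrial mass, membrane potential and efflux activity, all of which may differ between patients, and it could easily exceed the signal from a few transferred organelles. Percentage positive may saturate, while median intensity may chiefly report the astrocytes' own mitochondria. A conditioned-medium control could expose leakage, but would miss contact-dependent dye transfer and so could not supply a correction.

With either statistic, the draft carries a serious risk of spending the only run selecting the ten cultures that best accumulate dye. Monday's seeding should wait until the endothelial cells stably express a mitochondrially targeted fluorescent protein, such as mito-mCherry, in place of MitoTracker. A pilot on expendable astrocytes should confirm by confocal imaging that flow-positive cells contain internalised donor mitochondria. The 90 cultures can then be ranked by percentage of reporter-positive astrocytes, gated against the matched unlabelled co-cultures, since the median is insensitive when only a minority of cells receive mitochondria.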